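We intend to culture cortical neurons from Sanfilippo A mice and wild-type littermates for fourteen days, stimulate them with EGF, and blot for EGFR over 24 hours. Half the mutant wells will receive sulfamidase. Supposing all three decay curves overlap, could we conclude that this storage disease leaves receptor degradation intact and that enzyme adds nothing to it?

Your conclusion covers a class of proteins, while your measurement covers one member. Receptors reach lysosomes by different routes, so one can be destroyed on schedule while another lingers. With only EGFR in view, you could overlook both a defect and a benefit of sulfamidase. Overlapping curves would establish only that EGFR degradation is preserved.

Storage defects can be selective. Human mucopolysaccharidosis VII neurons can handle EGFR normally yet retain the coxsackievirus and adenovirus receptor (CAR) until given enzyme, while their progenitors clear both. CAR's lipid-raft uptake is probably responsible, but evidence is sparse, and in your mice this is only a suspicion.

To check, add CAR wells to all three neuronal groups. Trigger uptake with recombinant canine adenovirus type 2 fiber knob, starting at 200 ng/mL, and adjust a two-hour chase until wild-type loss is clear. Report each receptor separately.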